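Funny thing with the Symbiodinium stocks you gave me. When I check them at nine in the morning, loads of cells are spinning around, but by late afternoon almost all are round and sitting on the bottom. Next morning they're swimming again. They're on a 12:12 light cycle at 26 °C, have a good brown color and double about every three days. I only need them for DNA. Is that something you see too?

That's normal for Symbiodinium, and your cultures sound healthy. The cells alternate daily between a swimming form, most common in the first hours of light, and a round, nonmotile form that settles. They divide in the round stage, mostly overnight and around dawn, and release new swimmers. Good brown color and a three-day doubling time mean there's nothing to change.

Both forms are fine for DNA, and a few things will help with the harvest:

- Dislodge the bottom layer by pipetting or scraping, since pouring off the medium can leave most of your cells behind.
- Take about 10 to 50 mL of a well-grown culture, aiming for a few million cells, and spin at around 3,000 × g for five minutes. Extract straight away or freeze the drained pellet, ideally at −80 °C.
- Break the tough walls by beating with 0.5 mm glass beads in lysis buffer for one to two minutes, then use a plant DNA kit or CTAB. For long-read sequencing, grind in liquid nitrogen instead to limit shearing.

If the yield is low, check a drop of lysate under the microscope, as lots of intact cells means it needs more beating. Keep a backup flask going by diluting about 1:10 into fresh medium every two to three weeks.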